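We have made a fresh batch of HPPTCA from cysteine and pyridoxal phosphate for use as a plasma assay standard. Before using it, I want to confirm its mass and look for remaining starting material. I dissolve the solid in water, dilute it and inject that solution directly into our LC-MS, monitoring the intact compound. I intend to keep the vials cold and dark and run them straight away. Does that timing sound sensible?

Yes, keep them cold and inject promptly. A long wait is needed when HPPTCA is measured as its derivative with the thiol label CMQT. In that assay, excess label reacts slowly after acid is added, and the signal takes around five hours at room temperature to develop. Your vials contain no label, and you are detecting the parent compound. There is no derivative to wait for, and standing on the bench would only give HPPTCA time to break down.

1. Equilibrate the instrument and run a solvent blank before dissolving anything.
2. Run cysteine and pyridoxal phosphate separately to establish their retention times.
3. Prepare the HPPTCA solution, protect it from light and place it in the autosampler at 4 °C.
4. Inject at once, confirm the expected mass and look for the two starting materials.
5. Replace any solution older than four hours.

If starting materials appear, repeat with a newly dissolved portion before blaming the synthesis, since decomposition in solution can also produce them.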